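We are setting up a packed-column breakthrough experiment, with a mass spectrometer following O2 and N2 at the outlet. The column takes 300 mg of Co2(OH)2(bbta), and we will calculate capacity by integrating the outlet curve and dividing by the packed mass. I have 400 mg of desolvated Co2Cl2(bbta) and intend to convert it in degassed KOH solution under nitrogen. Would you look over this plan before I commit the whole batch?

I would replace the KOH with a weak base. Strong alkali can form significant Co(OH)2, probably by separating cobalt from its linker, and degassing offers no protection against that reaction. The byproduct would contribute packing weight but little adsorption, so oxygen would emerge early and you would underrate the framework.

Immerse the batch in 400 mL of 1 M aqueous ammonia at room temperature. Filter after 24 hours, and repeat until it has had three fresh baths. Keep the full volume, since the excess sustains a small hydroxide concentration and flushes out chloride.

Next, wash by soaking in water, renewed daily, for three days or until it is no longer basic, whichever takes longer. Filter, rinse with methanol, hold at 160 °C under vacuum for 12 hours, and pack the column under nitrogen.

This may not work equally well everywhere, as results across labs are inconsistent. Reserve some powder to verify chlorine removal, then assess purity by looking for Co(OH)2 reflections and comparing carbon and nitrogen with the theoretical 23.25% and 27.11%.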